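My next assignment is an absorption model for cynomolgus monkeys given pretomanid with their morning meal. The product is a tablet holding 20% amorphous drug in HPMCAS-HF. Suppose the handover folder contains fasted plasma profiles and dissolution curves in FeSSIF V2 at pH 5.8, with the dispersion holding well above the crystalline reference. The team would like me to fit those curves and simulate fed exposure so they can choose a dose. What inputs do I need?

A fed dissolution curve for this dispersion belongs to the pH at which it was measured. The supersaturation at 5.8 disappears at 5.0–5.5, and fed monkeys reportedly range from 5 to 6. Fitting only the folder's curves would build favorable release into every simulated animal.

I'll request both formulations in FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0, with 30 mg of drug in 150 mL and paddles at 75 rpm and 37 °C. I'll divide concentrations by crystalline solubility in each medium, then fit a rate and plateau for each pH.

Those curves aren't proven predictors of exposure, so the model also needs plasma data from fed and fasted dosing with matched tablets. Food should bring roughly 30% less exposure and a peak many hours later, with large differences between animals, so I need samples between 8 and 24 hours.

I'll keep intestinal pH and retention in the stomach as alternative possible explanations in the model, and recommend a dose once it reproduces the measured fed profiles.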